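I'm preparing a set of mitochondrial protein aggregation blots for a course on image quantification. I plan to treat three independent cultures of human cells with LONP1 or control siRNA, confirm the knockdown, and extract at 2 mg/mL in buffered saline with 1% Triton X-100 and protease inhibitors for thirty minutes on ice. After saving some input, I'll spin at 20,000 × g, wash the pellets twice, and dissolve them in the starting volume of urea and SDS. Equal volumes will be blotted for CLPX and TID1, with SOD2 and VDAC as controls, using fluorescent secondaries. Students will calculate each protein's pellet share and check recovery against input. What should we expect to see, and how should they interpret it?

You should probably see CLPX and TID1 shift toward the pellet after LONP1 knockdown, although the size of the shift will depend on your cells and the depth of depletion. SOD2 should remain largely soluble. Much of the VDAC should also be extracted, but some may pellet in both conditions, so students should look for a stable distribution.

Incomplete extraction could mimic aggregation, but 1% Triton is about 10 mg/mL, five times your protein concentration and perhaps twenty times the lipid, which should be ample. Trapped supernatant is also unlikely to matter. Even if 5% remained after the first spin, two tenfold washes would reduce it to 0.05%. Small aggregates may escape a 20,000 × g spin, which limits what the assay measures without spoiling the comparison.

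Because the pellet returns to the starting volume, equal volumes represent equal numbers of cells within each sample. A 10 µL load corresponds to 20 µg of extract, so a 10% pellet share gives the signal of 2 µg, usually measurable with a decent antibody. Control pellets may approach background, which makes fold changes unstable but barely affects differences in percentage points. LONP1 loss may also raise total protein levels, and calculating shares accounts for that.

Go ahead as planned. Have students divide the background-subtracted pellet signal by pellet plus supernatant, then divide that sum by input for recovery. Roughly 80 to 120% is reasonable, while a large shortfall suggests lost or undissolved material. They should compare shares across the three cultures, treating each culture as one replicate. A consistent rise for CLPX and TID1, with steady controls and good recovery, means reduced detergent solubility consistent with aggregation.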